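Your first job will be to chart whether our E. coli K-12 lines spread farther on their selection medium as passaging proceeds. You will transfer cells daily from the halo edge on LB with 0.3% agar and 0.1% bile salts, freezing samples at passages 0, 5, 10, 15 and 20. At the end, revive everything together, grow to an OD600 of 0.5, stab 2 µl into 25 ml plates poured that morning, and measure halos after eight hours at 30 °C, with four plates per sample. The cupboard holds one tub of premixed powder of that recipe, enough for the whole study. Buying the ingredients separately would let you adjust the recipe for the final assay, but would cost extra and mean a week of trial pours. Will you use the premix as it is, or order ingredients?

The reason to buy ingredients would be that this recipe might hide a real improvement, so I'd start with whether the cells can spread in it. At 0.3% agar they swim through the pores, consume nutrients and follow the resulting gradients outward. Bile salts stress their membranes and may slow them, but K-12 normally grows on MacConkey agar, which typically contains at least as much. If the ancestor is somewhat hampered, that leaves room to improve.

Cells picked from the edge could have got there through faster swimming, better chemotaxis, faster growth or greater bile tolerance. Varying the recipe would help separate those, but you asked whether they spread farther on their selection medium, and all of them count. Changing the agar or bile would test them in conditions they were never selected in.

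Could freezing or plate variation distort the comparison? Revived cells regrow to the same OD, which should largely erase temporary physiological differences while preserving inherited ones. They then enter plates of equal volume and age. Soft agar is sensitive to batch differences, which favours using one tub throughout.

That leaves the measuring range. A poorly motile ancestor would give a small halo, which is still a usable baseline. Late passages might approach the rim within eight hours, though nothing here says they will. Even then, an earlier reading would solve it without stiffer agar, so a week of trial pours would buy us nothing we need.

I'll use the premix as it is, and I'm confident in that choice. I'll also photograph the final plates at about five hours, so the fastest samples can still be compared if they run out of room by eight.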